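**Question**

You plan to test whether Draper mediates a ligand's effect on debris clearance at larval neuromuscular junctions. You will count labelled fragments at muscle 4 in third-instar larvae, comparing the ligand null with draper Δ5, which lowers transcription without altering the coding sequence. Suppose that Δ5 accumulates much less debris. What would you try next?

**Model answer**

The comparison assumes a complete block, yet disabled components often keep some function and so look dispensable. An inhibitor that abolishes one growth factor's signal can leave part of another's, possibly because the inhibited receptor still helps a neighbour. The mechanism differs here, but Δ5 does retain Draper, which could clear debris and falsely suggest a backup receptor.

In mushroom body pruning, Δ5 is mostly normal while a coding null is fully penetrant. Whether junctions behave similarly needs testing before any second gene is pursued. I would obtain a null affecting every isoform, verify protein loss in larvae, and score it with Δ5, the ligand null and wild type, confirming by rescue. Only a persisting gap would justify double mutants, built with that null.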